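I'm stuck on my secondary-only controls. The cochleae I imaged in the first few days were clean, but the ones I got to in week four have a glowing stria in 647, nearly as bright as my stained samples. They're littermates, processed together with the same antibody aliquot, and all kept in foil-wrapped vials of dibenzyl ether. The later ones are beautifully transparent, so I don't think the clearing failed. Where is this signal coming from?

It is most likely autofluorescence that developed in the stria during the weeks in dibenzyl ether (DBE). After a week or two in DBE, even under foil, the stria can start glowing at 647 and especially 790. Its pigment fades over the same period, so samples look clearer as their background worsens. The mechanism is unknown, and the timing may differ in your strain.

Two other sources are worth considering:

- Residual blood follows the strial capillaries and usually shows at shorter wavelengths too. Perfuse thoroughly with PBS before fixing.
- Trapped secondary is less likely, since the early controls should have shown it too. If it is responsible, use less antibody and wash longer.

The quickest check is to reimage one of the early, clean controls at its original settings. If it now glows, the change happened in storage. An equally old cochlea that never saw antibody would rule out the secondary if it also glows. Test the DBE with a peroxide strip suitable for organic solvents, and replace it if positive, though that may not prevent the glow.

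For the existing samples, try fresh DBE, but don't count on a reversal. Regions away from the stria should still be usable if they are clean in controls of the same age. I wouldn't trust strial 647 signal in the late stained samples, even after subtracting neighbouring background, because the artefact is local.

Next time, hold the stained cochleae dark in PBS with azide at 4 °C, checking that the staining survives the wait, and clear them in small batches, imaging each with its controls within a week. If they must wait after clearing, use ethyl cinnamate instead of DBE, as signal and background stay stable for several weeks. It leaves more strial pigment, so check on a spare that any strial target is still detectable. You can bleach pigment before staining, typically with 5% hydrogen peroxide in methanol overnight at 4 °C, but check your epitopes and controls, and don't rely on it to extend storage in DBE.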